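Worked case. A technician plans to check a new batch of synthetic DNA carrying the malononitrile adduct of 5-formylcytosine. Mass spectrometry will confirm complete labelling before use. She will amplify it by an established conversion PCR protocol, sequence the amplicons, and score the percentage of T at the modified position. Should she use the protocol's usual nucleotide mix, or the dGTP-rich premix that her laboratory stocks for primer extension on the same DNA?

Incomplete labelling would ordinarily be the first concern, but the mass check covers that. The choice concerns a site where two substrates compete, and when one of them delays synthesis, it can pay to enrich the other. Thermo Sequenase at pH 7.0, for example, pauses after placing A opposite this adduct, and reads through more cleanly with 37.5 µM dATP and 150 µM dGTP.

That trade works only if either base is acceptable in the product. This technician is counting T reads, each of which descends from an A insertion. A strand that receives G restores C in later copies, so the premix would tend to erase her signal and make a good batch look poorly converted. She should use the usual mix and run the established protocol unchanged.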